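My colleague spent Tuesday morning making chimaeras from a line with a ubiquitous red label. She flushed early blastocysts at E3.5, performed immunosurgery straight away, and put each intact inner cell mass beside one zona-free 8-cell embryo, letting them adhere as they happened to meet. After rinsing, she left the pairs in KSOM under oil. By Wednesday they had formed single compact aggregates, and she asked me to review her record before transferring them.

Go ahead with the transfer as planned, because the pairing was appropriate for these donors.

The side that touches the host matters when an intact inner cell mass has reached about E4.5 and its primitive endoderm has sorted into a polarised layer. If that layer faces away from a single host embryo, it stays on the surface in place of trophectoderm, and the blastocyst may implant without reaching term. Such donors have to be attached with their endoderm against the blastomeres.

Her record, however, shows early blastocysts collected at E3.5 and used immediately. At that point the future epiblast and endoderm cells are still intermingled. There was no endoderm face to point in either direction, and inner cell masses of this age can produce live chimaeras without being oriented. Her ubiquitous label is adequate for following donor contribution, and she has no reason to repeat the work with an endoderm reporter.

She should select healthy aggregates at about 24 hours, transfer them to the oviducts of day-one pseudopregnant recipients, and assess the pups for red cells as usual.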